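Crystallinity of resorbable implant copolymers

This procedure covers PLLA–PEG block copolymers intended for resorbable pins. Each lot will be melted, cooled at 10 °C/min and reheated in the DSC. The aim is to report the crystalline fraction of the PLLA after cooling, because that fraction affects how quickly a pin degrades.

1. X-ray a specimen at room temperature after cooling and before any reheating. DSC alone can misidentify the form: low-D-isomer PLA blended with about 15 wt% PEG 1000 forms α at this rate, despite the sub-100 °C peak and pre-melting exotherm associated with α′. Whether copolymers do likewise needs checking.

2. Compare the (110)/(200) and (203) positions with neat PLA crystallized at 85 °C (α′) and 140 °C (α). Crystalline PEG can overlap (203), so inspect both.

3. Integrate the cooling signal from the melt to T (°C) against the extrapolated melt baseline. Stop above any PEG crystallization and divide by PLLA mass, so that only PLLA counts.

4. Divide by 45.7 + 0.74T − 0.0011T² J/g for α, or 20.9 + 0.74T − 0.0011T² J/g for α′. Mistaking α for α′ adds roughly 30% in relative terms.

5. Give reheating its own assignment, because crystals gained then may differ in form.

6. Enter the value matching the pattern on the lot record. If the pattern is ambiguous or missing, enter both as limits.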